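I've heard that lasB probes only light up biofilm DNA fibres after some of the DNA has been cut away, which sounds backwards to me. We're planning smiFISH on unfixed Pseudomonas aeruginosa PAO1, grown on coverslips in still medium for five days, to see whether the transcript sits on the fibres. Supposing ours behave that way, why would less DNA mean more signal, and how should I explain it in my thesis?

You heard correctly. In mature static PAO1 biofilms, undigested fibres show no lasB signal, and labelling appears with partial DNase I digestion, increasing with dose up to 0.1 mg/mL.

The likely reason is that cutting the DNA opens up complexes in which the mRNA is hidden. Intact DNA does limit probe binding, and some matrix RNA is complexed with extracellular DNA, including as RNA:DNA hybrids. Those facts stop short of proving that the new signal comes from mRNA in such complexes. A less likely possibility is that probes bind single-stranded DNA exposed by the enzyme.

For your coverslips, apply 0.1 mg/mL DNase I for 30 minutes at 37°C, rinse and hybridise. Expect around five times the intensity, on fibres you can still see. At the same settings, image an undigested coverslip and a digested one given sense-strand probes. Similar sense and antisense labelling would mean that you cannot claim mRNA.

In your thesis, state the effect of digestion plainly, and present the uncovering of mRNA as its probable explanation.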